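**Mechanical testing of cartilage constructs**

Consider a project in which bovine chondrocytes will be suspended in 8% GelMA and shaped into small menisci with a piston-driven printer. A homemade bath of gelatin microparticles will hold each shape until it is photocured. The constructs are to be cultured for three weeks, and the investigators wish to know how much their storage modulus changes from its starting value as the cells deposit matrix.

The starting value must come from printed material. If a casting supplies the baseline and a print supplies the endpoint, a difference in manufacture is counted as a change during culture, and real stiffening may look like a loss.

The difference can be very large. For cell-free, highly functionalized porcine GelMA at 10%, pneumatic printing in FRESH v2.0 gives less than a tenth of the cast modulus and about twice the swelling. Another concentration, printer and bath may shift those figures, so establish them locally as follows.

1. In each of about three independent batches, print flat, fully filled test slabs with the ink and settings used for the menisci. Record the extrusion settings, including pressure if available.
2. Mold some of each batch to the same thickness, and give it the same illumination and rinses.
3. Expose several additional prints for longer. Should this close much of the gap, revise the cure before starting the main culture.
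4. Remove the bath and cut 8 mm punches. Determine G′ at 37 °C, 0.1 rad/s and 1% strain, using parallel plates faced with sandpaper.
5. Hold spare pieces in culture medium at 37 °C for one day, then divide their wet mass by their freeze-dried mass. This swelling ratio supplements the modulus and does not substitute for it.
6. Repeat the rheometry on prints each week, with cell-free prints alongside to follow ageing of the gel. Do not assume that the scaffold stays constant, since prints of about 50% functionalized GelMA with vigorously growing stem cells soften sharply within a week.
7. Within each batch, divide the printed G′ at each age by the printed G′ at the start.

When choosing handling tools beforehand, allow for constructs about 15 times softer than castings. Judge the progress of the culture entirely from the printed series.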